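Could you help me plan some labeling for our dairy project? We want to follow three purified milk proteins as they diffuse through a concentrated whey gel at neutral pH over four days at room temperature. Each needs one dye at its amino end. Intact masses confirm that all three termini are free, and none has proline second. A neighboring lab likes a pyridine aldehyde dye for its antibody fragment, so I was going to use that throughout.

Treat that dye as one candidate, because success on an antibody fragment says little about your proteins. Conversion can roughly halve between proteins, and some conjugates shed half their label within days. You could end up tracking free dye.

1. Test each protein against two different 2-pyridinecarboxaldehydes, a triazolecarbaldehyde and a 2-ethynylbenzaldehyde. Use 50 µM protein in phosphate (pH 7.5, 37 °C, 23 hours) with 100 equivalents, or 10–25 for the lysine-reactive ethynylbenzaldehyde.
2. Measure intact masses on either side of a 24-hour dialysis at 4 °C, scoring single and multiple labeling separately.
3. Wherever extra labels persist, map the singly labeled material by tandem mass spectrometry of a digest, or reject the pairing. Even pyridinecarboxaldehydes can stay attached away from both terminus and lysines, though evidence for this is limited.
4. Continue dialysis for four days at room temperature. Loss equals 1 − (current labeled fraction / initial labeled fraction). Because whey is rich in competing termini, also challenge an aliquot with 1,000 equivalents of dipeptide.
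5. Select each protein's reagent by the correctly positioned single label left on day four, and confirm with the real dye attached.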